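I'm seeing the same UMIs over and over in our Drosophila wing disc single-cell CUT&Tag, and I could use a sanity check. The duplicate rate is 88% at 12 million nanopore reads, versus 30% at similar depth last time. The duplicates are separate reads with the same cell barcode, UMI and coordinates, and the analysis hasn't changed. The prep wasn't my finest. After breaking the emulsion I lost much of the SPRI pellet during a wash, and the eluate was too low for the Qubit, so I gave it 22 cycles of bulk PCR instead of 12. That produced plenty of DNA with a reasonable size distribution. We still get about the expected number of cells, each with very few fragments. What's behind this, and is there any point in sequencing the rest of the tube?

You almost certainly lost most of your unique molecules with the SPRI pellet. The extra ten cycles restored the mass by copying the survivors. Because the loss came after barcoding and pooling, every cell lost a similar share, which explains the normal cell count with few fragments each.

I wouldn't sequence more. You have about 1.4 million unique fragments, against 8.4 million last time, and have read each about eight times on average. To confirm, subsample to half the reads. If you retain around 90% of the unique fragments, the tube is essentially exhausted. The existing data may still serve as pseudobulk.

For the next attempt:

1. Check for saved beads, washes or supernatant from that cleanup. Recovering barcoded DNA from them is the only real rescue, and otherwise you need fresh discs.
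2. Remove all the oil after breaking the emulsion, since carryover can make pellets slip. Wash on the magnet with fresh 80% ethanol, and keep everything you remove until you have quantified the eluate.
3. Amplify half the eluate, setting cycles with a small qPCR side reaction stopped at about a third of plateau. If it calls for more than three or four cycles above your usual 12, suspect another loss and check duplication with a shallow run first.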